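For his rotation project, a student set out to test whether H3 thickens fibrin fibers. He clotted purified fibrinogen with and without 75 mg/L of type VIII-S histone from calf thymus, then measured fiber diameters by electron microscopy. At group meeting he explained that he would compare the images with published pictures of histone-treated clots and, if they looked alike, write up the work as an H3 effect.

Repeat the clots with recombinant or individually purified H3 before making that claim. The powder he used should be presumed to hold mostly H4 and H2 variants, with H3 in the minority. Matching pictures would prove nothing about identity, because this fraction can make fibers either thicker or thinner. His present images belong under "75 mg/L mixed core histones," together with the lot number. Little is known about differences between lots, so he should submit his for tryptic LC-MS/MS and compare it with purified histones on a 15% SDS gel.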